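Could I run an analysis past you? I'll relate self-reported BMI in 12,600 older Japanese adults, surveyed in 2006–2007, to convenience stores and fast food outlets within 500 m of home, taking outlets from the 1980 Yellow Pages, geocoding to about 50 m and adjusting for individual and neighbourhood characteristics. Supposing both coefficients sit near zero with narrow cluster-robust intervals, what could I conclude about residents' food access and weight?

Let's put the dates side by side. The outlets come from 1980 and the BMIs from 2006–2007, a gap of 26 or 27 years. In rough terms, Japanese convenience stores grew from ten thousand or fewer to over forty thousand in that time, and fast food chains also expanded greatly. Even if every original convenience store survived, we would miss around three quarters or more of those present at the survey. Closures and relocations make the match worse.

We might also worry about wrongly listed addresses, but even a perfect 1980 directory would leave that gap. Likewise, geocoding errors of 50 m against a 500 m radius mostly reshuffle outlets near the boundary. Both are small beside the replacement of most of the outlets.

Old commercial centres will preserve some correlation between past and present counts, but adjusting for neighbourhood characteristics removes much of that. What remains may say very little about access in 2006, so we could get coefficients near zero even if current access matters. The intervals can still be narrow because they describe the coefficient for the 1980 counts, and cluster-robust errors can't correct the exposure.

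We can conclude only that 1980 outlet counts around people's later homes show little adjusted association with their BMI. We can't conclude that food access is unrelated to weight, or even that past access is, without residential histories. Check that 1980 is really the edition date, then rebuild the counts from 2006–2007 listings and rerun the analysis.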